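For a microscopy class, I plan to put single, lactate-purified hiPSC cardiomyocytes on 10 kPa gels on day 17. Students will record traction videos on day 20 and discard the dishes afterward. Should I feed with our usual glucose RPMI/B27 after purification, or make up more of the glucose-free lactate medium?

Your usual medium is fine. The choice matters when these cells are followed on gels for weeks, because cells returned to glucose can start out stronger and then weaken and drop out sooner than lactate-fed ones. That varies between labs, so a longer project would call for checking both media through its last day. Your dishes are discarded on day 20, after one recording on soft gels, so a later decline cannot affect the class. Continued lactate could also give you somewhat smaller, weaker cells at that age. Use glucose RPMI/B27.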